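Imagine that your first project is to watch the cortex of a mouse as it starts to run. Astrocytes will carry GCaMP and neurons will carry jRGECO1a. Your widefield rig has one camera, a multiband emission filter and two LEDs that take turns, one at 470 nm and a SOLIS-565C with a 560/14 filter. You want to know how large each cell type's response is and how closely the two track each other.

Most of you would sort the frames into two piles and call the 565-nm pile neurons. After all, GCaMP hardly absorbs there. But that LED also has a peak near 425 nm, which can leak through your 560/14, and your camera accepts green light on every frame. It hasn't been established whether enough violet gets through to matter. If it does, your neuronal ΔF/F could be diluted, and the two cell types could look more alike than they are.

So first, put a 450-nm longpass in that LED's excitation path. It's a cheap precaution.

Second, and this is the step to remember, image a GCaMP-only mouse and a matched mouse with no indicator. Use both LEDs at your real powers and exposures, and subtract the blank from each channel.

Third, scale what remains at 565 nm to your experiment. If your experimental mice are twice as bright in green as the control, double it. Is that negligible beside your red signal? Then your red frames need no unmixing. If it isn't, measure with and without the longpass. A drop larger than the filter's ordinary transmission loss reveals the violet leak, so the filter stays in. Without such a drop, look to direct excitation or a badly matched blank.

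Once the red frames are clean, turn to the other direction. Blue light excites the red sensor directly, and no longpass of this kind prevents that. Expect several percent of its fluorescence in your green frames, and more as you raise blue power or exposure relative to the other LED. Image purified mApple and buffer at your settings, subtract the buffer, and divide the 470-nm signal by the 565-nm signal. Call that C.

If C × F565 is small beside your astrocyte signal, leave it, because subtraction adds noise. If it's appreciable, calculate F470 − C × F565 before ΔF/F. Then inspect the channels' cross-correlation. If it dips negative at zero lag, recheck C for overcorrection, and otherwise go on to compare your responses.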